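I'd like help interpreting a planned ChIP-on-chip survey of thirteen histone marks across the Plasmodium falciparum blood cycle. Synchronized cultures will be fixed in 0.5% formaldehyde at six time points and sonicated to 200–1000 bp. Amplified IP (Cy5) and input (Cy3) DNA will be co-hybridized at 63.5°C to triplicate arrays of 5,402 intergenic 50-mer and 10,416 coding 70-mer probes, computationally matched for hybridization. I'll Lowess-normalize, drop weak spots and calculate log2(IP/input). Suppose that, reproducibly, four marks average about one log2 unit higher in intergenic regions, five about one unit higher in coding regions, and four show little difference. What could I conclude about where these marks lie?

Let's start with what a spot measures. IP and input DNA compete for the same probe, so the ratio tells us how strongly the antibody recovered that sequence relative to its starting abundance. After Lowess normalization, zero means roughly typical for that array.

Now we have a worry, because the intergenic probes are shorter and their targets are extremely AT-rich. They could be dimmer or have less dynamic range. But probe affinity affects both channels and largely cancels, as does amplification bias shared by IP and input. The probes are also matched, and we drop spots near background. What remains could compress differences, and Lowess could trim them if intensity tracks region, but we would need a twofold bias between channels to create our result.

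What would we see if no mark had a regional preference? Any leftover probe effect should push all thirteen profiles in broadly the same direction. Instead, the same probes give us four marks going one way, five going the other and four staying level. That dependence on the antibody is very hard to get from probe length.

We should also ask what else contributes to recovery. More nucleosomes, or better recovery of them, in coding regions would raise the signal there without more modification per histone. That could shift our common baseline and account for some coding enrichment, but it cannot explain the roughly fourfold spread between the opposing groups. It matters if we claim modification per nucleosome, for which we would want a total H3 ChIP.

So we can conclude that the marks have distinct regional distributions. Per unit of DNA, four are about twofold enriched in intergenic relative to coding regions, five are about twofold enriched in coding regions, and four show little average preference. These are relative enrichments at a resolution of several hundred bases, so they don't imply that a mark is absent from the other region.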